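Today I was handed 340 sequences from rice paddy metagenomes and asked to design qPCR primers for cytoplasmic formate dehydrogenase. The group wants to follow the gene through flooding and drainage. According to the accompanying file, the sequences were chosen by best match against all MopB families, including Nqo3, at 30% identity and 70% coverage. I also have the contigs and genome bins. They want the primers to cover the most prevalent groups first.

The primers will inherit any mistakes in this set, so I need to establish what is in it. Nqo3/NuoG from complex I shares the enzyme's fold and N-terminal iron-sulfur domains. Having it among the references sounds reassuring, but one lost metal ligand costs almost nothing in an alignment score. A substantial share could still be NuoG, and I could end up tracking complex I as the soil drains. Inspecting only marginal matches would leave that risk in place. All 340 need checking.

First, I will search the contigs themselves and translate the complete genes. A gene caller may have stopped at selenocysteine, the very residue I need to see, so I must preserve it through alignment too.

Second, I will align everything with characterized formate dehydrogenases and NuoG proteins. An enzyme of known structure will show me which column holds the molybdenum or tungsten ligand. The iron-sulfur cysteines cannot serve as evidence, because both families have them.

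Third, I will keep sequences with cysteine or selenocysteine in that column and exclude well-aligned ones without either. Fragments and uncertain alignments will go into an unresolved file.

Fourth, I will build a tree and read the neighboring genes. Complex I neighbors point to NuoG, while formate dehydrogenase partners support the enzyme. If many bins have complex I with no apparent NuoG, I will broaden the references and revisit the assignments.

Fifth, I will calculate prevalence as bins with at least one kept sequence divided by all bins surveyed, both with and without the unresolved file. I will report the fraction of hits excluded, which I cannot predict beforehand, and rerank the groups.

Only then will I design primers from the kept sequences, using the excluded ones to screen for unwanted binding. My handover will explain that the ligand is necessary but does not establish substrate, activity or direction.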